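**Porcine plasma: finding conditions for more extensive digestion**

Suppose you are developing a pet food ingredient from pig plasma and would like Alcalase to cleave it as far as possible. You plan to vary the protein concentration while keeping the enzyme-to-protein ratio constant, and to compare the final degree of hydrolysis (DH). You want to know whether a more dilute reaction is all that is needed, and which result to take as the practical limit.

The customary fix is to dilute until DH stops rising, but a plateau need not be the limit. Citrated bovine plasma gives similar DH at 5 and 10 g/L, yet even at 5 g/L it is about a third below dialysed plasma. Dialysis takes it to nearly 20% from 5 to 20 g/L. That holds for Alcalase at 1:25 by mass, pH 9 and 60 °C over two hours. Whether pig plasma responds likewise has to be tested.

**What to do**

1. Divide one well-mixed batch in two.
2. Dialyse one half in the cold against distilled water, using a cellulose membrane with a 14 kDa cutoff. Refresh the water until conductivity falls below 1 µS/cm.
3. Store the other half beside it, so that both have the same age and temperature history.
4. Measure protein in each half afterwards, and use those values for dilutions and enzyme doses.
5. Hydrolyse both preparations in triplicate at your lowest and highest loadings, keeping the other conditions identical. Include the low loading, since dilution may leave a shortfall in place.
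6. Run no-enzyme blanks for each preparation at both loadings.
7. Determine DH with a free amino group assay, such as OPA, to avoid titration artefacts.
8. Subtract each preparation's own blank. Dialysis removes free amino acids, so a shared blank would distort the comparison.

**How to decide**

A gain shows that dialysis helps your plasma, without revealing whether it removed interfering solutes or changed the proteins. If your factory has to use untreated plasma, base its predictions on the untreated half. Otherwise, when both halves hydrolyse well and thorough dialysis adds nothing, simply dilute. When the dialysed half gives higher DH, adopt dialysis and build your full concentration series from that material.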